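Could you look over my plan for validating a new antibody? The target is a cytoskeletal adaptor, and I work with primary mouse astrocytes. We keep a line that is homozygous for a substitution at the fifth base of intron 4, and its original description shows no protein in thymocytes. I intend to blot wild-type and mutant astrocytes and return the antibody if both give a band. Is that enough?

Add astrocytes with a validated deletion of the gene to the same membrane, and judge the antibody by that lane. Your substitution leaves every coding exon intact and may only weaken splicing, so an allele that looks blank in thymocytes can still make protein in astrocytes. Expect a mutant band, possibly a faint one. If it appears in wild type and mutant but vanishes in the deletion, it is residual protein, and your plan would have rejected a good antibody. A band in all three suggests cross-reactivity.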